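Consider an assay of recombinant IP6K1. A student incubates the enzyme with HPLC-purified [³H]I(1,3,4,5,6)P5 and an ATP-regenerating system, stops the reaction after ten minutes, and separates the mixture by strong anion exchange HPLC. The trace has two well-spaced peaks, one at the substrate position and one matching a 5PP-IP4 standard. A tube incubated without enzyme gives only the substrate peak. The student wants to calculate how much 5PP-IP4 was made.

The whole product peak can be counted as 5PP-IP4.

More care is needed with extracts of inositol-labeled cells. There, an unidentified species can elute with 5PP-IP4, and cells lacking all IP6 kinase activity are needed to estimate how much of the peak depends on those enzymes. This reaction, however, began with one purified labeled compound, and the blank has nothing at the product position. There is no cellular remnant to subtract.

Sum the counts across each peak and subtract the counter background for the number of fractions included. Then calculate:

Fraction converted = product counts / (product counts + remaining substrate counts).

Multiply this fraction by the starting amount of substrate to obtain the amount of 5PP-IP4. The tritium is on the inositol ring, so substrate and product have the same specific radioactivity. Check that the two peaks together account for the radioactivity injected. To express the result as an initial rate, confirm with shorter incubations that product accumulates linearly, then divide by the time and the amount of enzyme.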